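A marker that seems exclusive in one setting may label other populations elsewhere.

Immunologists often identify macrophages by the surface protein CD115. In the mouse abdominal cavity, however, apparent dendritic cells carry it too. Counting every positive cell as a macrophage inflates one population at the other's expense.

Worm geneticists use the pgp-12 promoter to switch genes on in the excretory cell. In embryos it also works in other tissues, so that cell could be credited with repairing a defect that was corrected elsewhere.

**Exercise**

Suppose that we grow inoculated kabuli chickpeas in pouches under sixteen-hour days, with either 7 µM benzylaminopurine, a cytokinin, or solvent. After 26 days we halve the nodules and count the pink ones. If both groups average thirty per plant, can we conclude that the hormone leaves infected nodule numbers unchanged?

**Solution**

Here too, one marker is trusted in altered conditions, where it may gather in a second population. Pinkness corresponds to CD115 or the promoter, and hormone-induced pseudonodules to the dendritic cells or embryonic tissues. They could raise the treated count enough to hide inhibition, so the conclusion is unsupported.

Mature chickpea pseudonodules can have pink centres and peripheral vasculature without rhizobia. Section structures of every colour centrally and stain with 0.05% toluidine blue, pH 4.4. Compare the groups using only structures whose centres contain large cells with dark purple contents.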